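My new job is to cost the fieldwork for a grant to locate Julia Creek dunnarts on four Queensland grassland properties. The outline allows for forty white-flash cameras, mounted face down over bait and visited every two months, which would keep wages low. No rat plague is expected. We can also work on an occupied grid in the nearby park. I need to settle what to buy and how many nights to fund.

What I am really buying is a chance of finding this dunnart. Cameras run this way can yield only about one confirmation for every ten from box traps at equal effort, or nearer one for two if all doubtful pictures count. They photograph planigales and rats well, so we could look productive all season while overlooking our animal.

Not every lab sees the same pattern, so my first budget line is a check on the park grid. We will rotate traps and cameras through short blocks, rebait them alike, and score unclear pictures both ways. Independent dunnart detections over working trap-nights will give me p for each.

For a 95% chance, I need ln(0.05)/ln(1 − p) trap-nights per property, or about 3/p when p is small. A tenfold lower rate therefore means about ten times the effort. I will cost from the lower Poisson limit on the count, remembering that sparser populations would need still more.

I will request box traps and wages for repeat sessions, and borrow a few cameras for the check.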